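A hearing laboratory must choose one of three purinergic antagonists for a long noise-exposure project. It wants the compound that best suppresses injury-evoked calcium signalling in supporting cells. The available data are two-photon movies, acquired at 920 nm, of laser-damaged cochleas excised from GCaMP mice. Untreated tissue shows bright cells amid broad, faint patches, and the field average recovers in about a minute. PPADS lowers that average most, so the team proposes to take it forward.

**Question 1. Does the largest fall in fluorescence identify the best compound?**

It may not. Damaged cochlear epithelium can brighten with no indicator, presumably as ATP shrinks supporting cells and changes tissue optics. This brightening also lasts around a minute and is reduced by PPADS. A compound could therefore top the ranking by suppressing the optical change while doing less to calcium.

**Question 2. How should the team obtain a trustworthy ranking?**

Above all, it should run the same experiment in several indicator-negative littermates, since the signal appears only in some recordings.

1. Match age, cochlear turn, depth, laser power, detector gain and lesion size.
2. In both genotypes, test each drug within a cochlea, using a fresh site for each ablation. Include drug-free pairs to control for order.
3. Identify expressing cells by GFP immunostaining, and outline them separately from diffuse patches on standard-deviation projections.
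4. Subtract background from a quiet region. Take F₀ from the 30 seconds before ablation, then calculate ΔF = F − F₀ and ΔF/F₀. Count responses that exceed baseline by three standard deviations and then decline.
5. For diffuse activity, count pixels above a fixed threshold suited to baseline noise, subtract the preceding 30-second running mean, and integrate positive deflections. Leave out the immediate post-ablation deflection, assessing that period from regional traces.
6. Inspect individual cells, whose staggered transients can average into a slow wave.

**Question 3. What would justify choosing a compound?**

The response should follow expressing cells and clearly exceed that of negative tissue. The drug should also remove more signal than it does in negative tissue, judged by ΔF because dim baselines inflate ratios. The team can then rank qualifying compounds by their effects on those cells. Evidence for the optical signal is narrow and its relative size is unknown, so the decision must rest on controls from the team's own microscope.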